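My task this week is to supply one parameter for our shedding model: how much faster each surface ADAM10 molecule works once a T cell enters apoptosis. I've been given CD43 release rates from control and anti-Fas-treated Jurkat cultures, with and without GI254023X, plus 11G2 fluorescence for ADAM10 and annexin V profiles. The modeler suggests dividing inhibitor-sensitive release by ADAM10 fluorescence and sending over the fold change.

First I need a denominator that doesn't depend on 11G2. That clone nearly stops binding apoptotic T cells, probably because exposed phosphatidylserine lowers its epitope onto the membrane. Dividing by a signal close to background could enormously inflate activity per molecule.

I'll sort intact annexin V-positive and annexin V-negative cells, confirm their caspase status, and label equal numbers with impermeant biotin on ice. After quenching, lysis and streptavidin capture, I'll quantify mature ADAM10 on a denaturing blot, with no-biotin and cytosolic-protein controls. The background-corrected apoptotic band divided by the corrected live band gives me R.

The parameter is then the apoptotic-to-live ratio of inhibitor-sensitive release per cell, divided by R. Release and abundance must describe matching populations, so I'll account for survivors in the treated cultures.

I can't simply set R to one, because masking is inferred and nobody has shown that abundance stays constant. Nor is dimming a validated activation readout. For now, the modeler can have release per cell, with activity per molecule marked undetermined.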